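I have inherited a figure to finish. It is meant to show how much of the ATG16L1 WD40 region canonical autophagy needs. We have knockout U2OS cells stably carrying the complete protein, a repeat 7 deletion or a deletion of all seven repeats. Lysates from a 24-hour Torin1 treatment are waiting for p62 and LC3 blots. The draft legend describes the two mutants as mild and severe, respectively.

I should run a time course and a basal degradation assay before labeling either mutant. The legend is probably backwards. Six repeats leave an incomplete propeller that can shut down canonical lipidation and keep FIP200 off its intact site. With all seven removed, autophagy can still proceed, but p62 loss may take about a day instead of a few hours. Our frozen lysates would miss that lag.

After confirming equal expression and parental-like rescue, I will sample every line, plus the knockout, at 0, 1, 3, 6, 12 and 24 hours of Torin1. Subtracting normalized LC3-II without bafilomycin from the value with it gives me flux.

For basal degradation, I will give azidohomoalanine for 18 hours, chase for two, and measure what remains after another 12. Untreated lines get compared directly, because scaling each to itself would conceal excess retention. FIP200, WIPI2 and ATG5 co-immunoprecipitations, before and after Torin1, will help explain any defect.

These predictions come from limited HeLa work, and some groups see little cost to whole-domain removal. I need to test them in U2OS.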